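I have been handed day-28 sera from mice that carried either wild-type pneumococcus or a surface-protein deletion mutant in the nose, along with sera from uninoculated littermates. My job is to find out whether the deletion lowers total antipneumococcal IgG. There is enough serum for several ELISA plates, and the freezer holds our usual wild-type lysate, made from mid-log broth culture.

I should coat with biofilm lysate as well as broth lysate. These mice met pneumococci growing as aggregates and biofilms, whose proteins differ from those of broth cells. Our usual coating could miss the very antibodies that separate the groups.

First I need crystal violet staining to confirm that our wild type forms a good biofilm. A poor former would add little signal, and I would have to include a stronger one.

I'll dilute it 1:100 in Todd-Hewitt broth with 0.5% yeast extract, leave it in a polystyrene dish for 24 hours at 37°C in 5% CO₂, wash twice, and collect the attached layer. I'll lyse this and fresh mid-log cells identically, measure protein by BCA, and coat each at 2 µg/mL. Every serum goes on both wild-type coatings, titrated around 1:1,000, and the littermates should stay low.

I'll report both background-corrected signals and each mouse's biofilm-to-broth ratio. The evidence is too limited to predict our gap, so I won't write "no effect" before seeing both plates.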